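When does a missing signal mean a missing thing? R-loops, in which RNA pairs with DNA and displaces a strand, are often counted by what RNase H digests. Some survive when the displaced strand folds into a quadruplex, probably because that fold is so stable, and they drop out of the count.

Likewise, X-ray scattering identifies peptide β-sheets by a peak at 4.8 Å. Certain fibrils contain sheets yet lack the peak, possibly because they pack obliquely, and get classed as having none. The mechanisms differ, but both tests depend on a property that only some members of the class possess.

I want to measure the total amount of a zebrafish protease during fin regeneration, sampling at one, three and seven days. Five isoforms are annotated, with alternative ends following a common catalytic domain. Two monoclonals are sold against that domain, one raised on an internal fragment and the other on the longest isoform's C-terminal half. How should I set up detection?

For me, the required property is an epitope. The second antibody might bind a variable end, leaving me with low totals and mistaking a splice change for depletion. I can't tell that from its catalogue entry.

Here, though, sequence offers a forecast. I'll translate all five, group identical proteins, and align them with each complete immunogen, marking even partly shared ends. If the internal fragment occurs intact in every protein, that antibody is my first choice. Partial matches remain possible positives. Before using fins, I'll express each distinct protein with a tag, alongside empty vector, and require every tagged protein to give a coincident monoclonal band.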